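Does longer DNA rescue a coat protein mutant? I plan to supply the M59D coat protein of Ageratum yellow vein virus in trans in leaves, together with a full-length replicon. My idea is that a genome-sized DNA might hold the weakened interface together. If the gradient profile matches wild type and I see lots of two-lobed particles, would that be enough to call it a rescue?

Matching the profiles and spotting two-lobed particles is the natural test, but M59D passes it while still defective. In Nicotiana benthamiana with a full-length replicon, it bands like wild type and makes plenty of doubles, two isometric shells side by side, with no detectable geminates. A gradient mostly reports protein and nucleic acid content.

What matters is the place where the lobes meet. A true geminate has a straight dividing line across its full width.

Make a wild-type sample in exactly the same way and dialyse the peak fractions. Leave 10 μL on a glow-discharged formvar/carbon grid for 5 minutes, rinse on water three times for 15–20 seconds each, and give it 15 seconds in 2% uranyl acetate. Blot, air dry, take electron micrographs and have someone code them.

Expect doubles in both samples, but straight, full-width junctions only in wild type. Write that result up as an interface defect that full-length DNA does not rescue.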